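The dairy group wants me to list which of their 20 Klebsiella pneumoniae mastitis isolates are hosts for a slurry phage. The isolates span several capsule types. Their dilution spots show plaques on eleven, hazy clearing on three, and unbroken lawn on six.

I cannot call those nine resistant yet. Lawns miss hosts in Acinetobacter baumannii, and might here, though that needs testing. Growth curves can miss them too. I will grow each isolate in broth with 10^4 PFU/ml for three days, transferring 1:100 daily, then titre filtrates on an isolate that does give plaques. Two transfers leave only about 1 PFU/ml of input, so titres persisting well above that show replication, provided the known-host, phage-only and bacteria-only controls behave. I will report the broth and lawn findings separately.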